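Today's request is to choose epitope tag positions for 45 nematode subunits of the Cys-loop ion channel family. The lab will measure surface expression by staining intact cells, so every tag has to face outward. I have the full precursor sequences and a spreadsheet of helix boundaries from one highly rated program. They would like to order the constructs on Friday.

Every tag position depends on the helix count, since one missed crossing flips the predicted side of everything after it. These subunits also carry signal peptides that can pass for helices. The program's rating is little comfort, because similar sequences invite the same mistake and I could misplace tags throughout the order.

I'll remove the signal peptides and fix each new N-terminus as non-cytosolic. Then comes the step that matters most, which is testing several different predictors on subunits of known structure from each large subfamily. These should give four helices. Experience varies between labs and concerns GPCR counts only, so I must check sidedness on these controls too.

Next I'll feed a weighted vote at each residue into a topology hidden Markov model. Predictors count for their measured accuracy, between 0 and 1. Experimental topology counts for about 20, provided the homolog exceeds 40% identity and 80% of my sequence's length and aligns across all helices.

Any subunit with a disputed helix stays off Friday's order until I've examined it.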